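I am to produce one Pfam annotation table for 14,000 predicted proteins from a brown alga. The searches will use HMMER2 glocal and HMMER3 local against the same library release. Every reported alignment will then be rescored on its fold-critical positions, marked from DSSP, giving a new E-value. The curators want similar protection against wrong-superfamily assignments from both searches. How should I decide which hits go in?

I will have two columns with the same heading, but their entries will have survived different admission tests. When a procedure reports only promising candidates, its mistakes are promising mistakes, and a related second score may flatter them too. A procedure that lets weak candidates through leaves many mistakes that are easy to reject.

Here HMMER3 reports prefiltered, high-scoring fragments, while glocal HMMER2 also reports poor full-length alignments. I might have guessed that HMMER2's errors would look better, since rescoring removes the penalties for forced loops. In practice it goes the other way, probably in part through that selection, although the score statistics differ too. At fold-critical E ≤ 0.1, I should expect about four-fifths of HMMER3's reported wrong hits to pass, and half of HMMER2's. The protection would be both poor and unequal.

So each program needs its own measured cutoff, with HMMER3's roughly 100 to 1,000 times stricter. I will map each SCOP superfamily to all its Pfam models, search its sequences against the whole library, and treat hits to other models as negatives. After rescoring, I will find the E-value that passes 1% of each program's reported negatives. That should be near 1e-6 for HMMER2 and 1e-9 for HMMER3, but those figures rest on limited evidence, so I will use my own and check errors and sensitivity on held-out superfamilies before filling the table.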